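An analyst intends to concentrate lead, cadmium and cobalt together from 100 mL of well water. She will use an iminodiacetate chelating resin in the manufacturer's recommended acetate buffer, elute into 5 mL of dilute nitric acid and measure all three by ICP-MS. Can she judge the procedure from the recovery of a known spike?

Begin with what reaches the collection tube. For each metal, the eluted mass is E₀ = Rm + b, where m is the native mass, R is the fraction recovered and b is the procedural blank. Adding a spike s, well within the resin's capacity, gives E₁ = R(m + s) + b. Subtraction yields R = (E₁ − E₀)/s.

R counts metal released from every kind of site, so it cannot reveal where binding occurred. That matters when recovery is offered as proof that an aptamer recognises its target. In dilute HEPES, for example, Sepharose carrying control DNA retains lead as well, and showing recognition calls for a control cartridge and a discriminating medium, such as cold 5 mM MgCl₂.

This resin carries no DNA, and its job is to collect all three metals. Any site that captures and releases them serves that purpose, so R is exactly the quantity needed. She should keep the acetate buffer, run blanks with spiked and unspiked water, and accept the procedure if each metal meets her laboratory's usual recovery limits.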